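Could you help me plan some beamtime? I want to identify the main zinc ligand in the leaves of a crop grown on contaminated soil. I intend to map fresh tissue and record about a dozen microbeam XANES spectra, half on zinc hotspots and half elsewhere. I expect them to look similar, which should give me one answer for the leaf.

Add a bulk spectrum, because similar points do not establish uniform speciation. In zinc-rich spinach, points can agree while hotspots and ground leaf suggest different ligands, which is reason to check your crop.

At one beamline, record your points, a broad intact area, and finally the same tissue after grinding, which will reveal any change caused by preparation. Calibrate everything against zinc foil and fit with one set of standards. Report each point as local, with its relative zinc loading, and name the leaf's main ligand from the bulk, preferring the intact measurement if the two differ.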